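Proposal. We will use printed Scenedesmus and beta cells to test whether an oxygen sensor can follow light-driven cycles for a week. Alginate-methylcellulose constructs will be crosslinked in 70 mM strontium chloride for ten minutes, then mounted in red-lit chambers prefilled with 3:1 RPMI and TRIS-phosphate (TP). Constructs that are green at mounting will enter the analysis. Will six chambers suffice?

Review. Your inclusion check falls just after an abrupt move from a processing solution into another organism's medium. Where harm from such a move emerges slowly, early inspection passes everything, and replication only repeats the failure. Here the algae supply your signal, so their decline would flatten the oxygen cycles and could be mistaken for a sensor losing sensitivity.

Scenedesmus transferred directly from strontium to this blend can look normal and then die over days. An intervening soak in TP prevents this, for reasons not understood, whereas rinsing briefly achieves little. Choose your chamber number from the variation in a pilot using soaked constructs, with photosynthetic yield confirmed on days four and seven. Please add to the methods: "Immediately after crosslinking, each construct will be fully submerged for five minutes in ammonium-free, nitrate-based TP before mounting."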